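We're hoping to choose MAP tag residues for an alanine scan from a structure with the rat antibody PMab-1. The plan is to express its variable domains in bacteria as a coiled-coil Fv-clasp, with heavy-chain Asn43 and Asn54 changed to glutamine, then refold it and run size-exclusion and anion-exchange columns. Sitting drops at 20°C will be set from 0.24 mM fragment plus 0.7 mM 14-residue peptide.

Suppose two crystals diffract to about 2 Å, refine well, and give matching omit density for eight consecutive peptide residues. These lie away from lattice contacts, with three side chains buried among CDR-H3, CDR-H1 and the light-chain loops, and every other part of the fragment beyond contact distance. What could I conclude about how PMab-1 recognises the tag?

At about 2 Å, matching omit density from two crystals should place the peptide backbone and side chains reliably. The peptide is clear of lattice contacts, so packing is unlikely to have dictated its pose. The other six residues are presumably mobile and contribute little.

I do pause over the two glutamines, since this isn't quite the original antibody. Position 43 is normally in the framework, well away from the binding site, but 54 should fall in CDR-H2, which often touches antigen. To mislead you, though, a substitution would have to alter a contact or reshape the pocket. Here both positions lie beyond contact distance, and each change adds just one methylene while keeping the amide. The fragment also holds the peptide in a single ordered pose with three side chains buried. A small shift in affinity is possible, but a different binding mode is far-fetched, so I'd take the structure as representing PMab-1.

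You can conclude that the antibody recognises a continuous core of about eight residues, anchored by three side chains in a site formed by CDR-H3, CDR-H1 and the light-chain loops. Mutate those three first, expecting the largest losses of binding. Then cover the other five, where outward-facing residues should tolerate alanine and any glycine or proline may matter through backbone shape. The scan will tell you how much each of these contributes.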